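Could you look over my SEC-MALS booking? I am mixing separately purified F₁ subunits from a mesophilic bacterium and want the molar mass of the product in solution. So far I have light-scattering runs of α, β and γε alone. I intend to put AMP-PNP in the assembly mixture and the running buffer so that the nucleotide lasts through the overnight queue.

Book extra runs, because the nucleotide may determine which particle you weigh. AMP-PNP can support the early steps of assembly yet yield only α₂β₂γε, whereas ADP and ATPγS can give the whole ring. Labs do not all find this, so test it on your protein.

First, incubate α, β and γε at 3:3:1 for an hour at 4 °C with 2 mM MgCl₂. Give separate portions 2 mM ATP, ADP, ATPγS or AMP-PNP, and leave one without nucleotide.

Next, calculate the mass of γε plus one, two and three αβ pairs, including tags. The last two will be near 270 and 380 kDa.

Run each portion in buffer containing magnesium and its own nucleotide. Measure concentration by refractive index, since nucleotides absorb ultraviolet light. Assign the largest complex in each run, remembering that overlapping species give an averaged mass.

Believe that a ring is absent only if the ATP control gives one under the same conditions, and cross-check with δ binding. For the overnight queue, try ADP first, once you have confirmed that it gives three pairs.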